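Only a few bases of a ribosomal gene separate some genera of freshwater bacteria. A small slip in the reference alignment can therefore put a sequence in the wrong genus. Different tree-building programs may all endorse that placement, because each is handed the same alignment.

A yeast growing beside a killer strain can respond by elongating while staying alive. Clear zones, death stains and colony counts then all report nothing, since each registers only death or inhibition. In both cases, several tests amount to one, because a single weakness runs through them.

**Exercise.**

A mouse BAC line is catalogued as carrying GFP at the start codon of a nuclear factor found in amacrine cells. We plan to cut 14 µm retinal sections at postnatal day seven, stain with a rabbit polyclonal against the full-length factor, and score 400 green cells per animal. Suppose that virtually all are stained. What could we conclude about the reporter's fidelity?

**Solution.** Two signals are being counted as separate evidence, although one molecule might produce both. Readouts with a common source agree even when it misleads. Here the transgene would be that source, as the alignment is for the trees. If it retains some native coding sequence in frame, the antibody may bind the GFP fusion, and wrongly green cells will stain too. Whereas the yeast tests miss a real response, these would overstate fidelity.

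We could conclude little yet, because a catalogue entry does not exclude a fusion. Compare transgenic and nontransgenic retina in single confocal planes, looking for cytoplasmic stain that traces GFP. Sequence from the 5′ untranslated region into GFP and translate the junction. If native residues remain, express the fusion in other cells and stain them. Should the antibody bind, discard the overlap. Instead, compare how an independent amacrine marker overlaps with GFP in transgenics and with the factor in age-matched nontransgenics.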